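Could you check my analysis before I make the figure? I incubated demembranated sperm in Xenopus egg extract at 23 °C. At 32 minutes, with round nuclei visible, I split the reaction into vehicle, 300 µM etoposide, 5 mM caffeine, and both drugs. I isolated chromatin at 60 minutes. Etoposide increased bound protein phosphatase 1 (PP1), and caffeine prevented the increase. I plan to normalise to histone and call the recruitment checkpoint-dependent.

Go ahead. Etoposide confounds such comparisons when it goes in with the sperm, because it traps topoisomerase II on decondensing chromatin, stunts the nuclei and lowers bound Cdc7 independently of the checkpoint. Your nuclei had formed before they met the drug, so that concern does not apply.

Divide PP1 by histone in each lane, compare each etoposide sample with its matching control, and report caffeine-sensitive recruitment consistent with checkpoint control. Results in this system are mixed between laboratories, so confirm the pattern in your usual replicate extracts.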